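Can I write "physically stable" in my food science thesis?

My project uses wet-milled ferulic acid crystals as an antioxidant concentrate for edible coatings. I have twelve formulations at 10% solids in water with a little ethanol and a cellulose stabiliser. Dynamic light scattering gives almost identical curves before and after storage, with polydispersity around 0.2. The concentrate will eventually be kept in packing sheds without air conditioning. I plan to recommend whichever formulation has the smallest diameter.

Best answer: Light scattering curves mainly represent the numerous small particles that stay suspended after dilution. A sparse population of long crystals may never be sampled, so matching curves are compatible with recrystallisation. Your data currently support the sentence "Mean size changed little, and crystal growth was not assessed."

To say more, you need optical microscopy. This matters especially for the formulation you intend to recommend. Smaller crystals are more soluble and give up material to larger ones, and both your ethanol and those hot sheds can help that along.

Start on the day of milling. Resuspend each formulation, mount it without dilution, and photograph a predetermined number of fields at 200× and 500×. Work before the slide starts drying, since evaporation deposits misleading crystals. Give each a yes or no for needles exceeding 2 µm. Those with a yes are initial failures, to be listed separately and omitted from the storage analysis.

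Divide the remainder between sealed vials at room temperature and 40 °C. On day ten, repeat the imaging and the sizing. Your diluent should be saturated with ferulic acid and filtered at 0.1 µm so that the particles do not dissolve during measurement.

Eliminate every formulation showing needles, even if its curves overlap perfectly. Recommend one of the others once it has also passed in independently made batches and the actual coating mixture. If there are no others, reduce milling intensity and increase the steric stabiliser.

Twelve formulations may be too few for modelling, but with enough of each outcome you can fit ln[p/(1−p)] = a + bd separately by condition. Here p is the chance of needles and d is initial diameter. Give the transition, −a/b, with a confidence interval. Negative b indicates greater risk at smaller sizes.

This approach rests on limited pharmaceutical evidence, and very insoluble materials may change much more slowly. Describe a pass as ten days without visible needles, and test a full season separately.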